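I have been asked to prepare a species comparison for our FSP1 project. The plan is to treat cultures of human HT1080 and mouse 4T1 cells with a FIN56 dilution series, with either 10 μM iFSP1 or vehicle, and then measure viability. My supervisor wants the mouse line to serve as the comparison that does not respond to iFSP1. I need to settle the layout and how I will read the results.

My first thought is whether mouse FSP1 can really be counted on to ignore this compound. It cannot when the enzyme is purified and assayed with NADH and resazurin. There iFSP1 inhibits the mouse protein with an IC50 of roughly 13 μM, and a high dose makes a poor negative control.

This job, though, uses intact cells at 10 μM with FIN56. Under those conditions iFSP1 sensitizes HT1080 cells to ferroptosis and does not sensitize 4T1 cells. That selectivity is established in the cells themselves, so it stands whatever explains the behavior of purified protein. My supervisor's design is right.

I will give each line the FIN56 series with and without iFSP1, keep the solvent equal across wells, and run our usual replicates. Then I will normalize viability to each line's vehicle control and compare the paired curves. I expect the HT1080 curve to move toward lower FIN56 concentrations and the 4T1 curves to overlap. I will plate both lines as planned, with 4T1 as the nonresponding comparison at 10 μM.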